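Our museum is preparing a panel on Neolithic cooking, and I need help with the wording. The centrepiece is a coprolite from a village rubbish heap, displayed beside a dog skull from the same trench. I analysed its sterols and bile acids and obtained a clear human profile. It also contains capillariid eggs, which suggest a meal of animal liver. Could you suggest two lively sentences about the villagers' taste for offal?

Hold the panel until you have checked host DNA, because that meal may have been a dog's. Clearly human lipids sometimes accompany plentiful dog DNA, though how often is unknown. Ask an ancient DNA laboratory to shotgun sequence about 0.25 g of the interior, compare dog and human read counts against blanks and trench soil, and verify age-related damage. If the DNA also indicates a person, tell your offal story. If dog predominates, label the exhibit possibly canine. Meanwhile, you could print: "Someone here seems to have dined on liver. Was it a villager or a dog?"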